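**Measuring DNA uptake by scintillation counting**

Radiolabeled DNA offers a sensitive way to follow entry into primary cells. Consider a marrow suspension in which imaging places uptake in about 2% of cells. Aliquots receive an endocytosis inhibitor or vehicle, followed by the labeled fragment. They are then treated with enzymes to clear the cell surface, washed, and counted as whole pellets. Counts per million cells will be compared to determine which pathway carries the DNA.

Before comparing pellets, establish that each drug makes far fewer cells leaky than were taking up DNA to begin with. The counter adds together label from every cell. Inhibition acts on only 2% of them, whereas membrane injury can open any of the others to DNA that surface enzymes may fail to remove.

The balance can be written as R ≈ r + kd/f. R is treated counts divided by control counts, r is the surviving proportion of real uptake, f is the competent fraction, and d is the newly permeable fraction. The factor k compares the load of a permeable cell with that of a competent cell. With equal loads, injury to 2% of this suspension cancels a total block, and injury to 20% produces about ten times the control counts. An ordinary viability threshold is therefore too lax.

Use parallel aliquots containing fluorescent DNA to set the conditions.

1. Determine f after protease stripping, and verify internal label in confocal sections.
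2. Run dose series of several inhibitors per pathway, including nystatin and cytochalasin D. Doses that spare another cell type may injure marrow cells.
3. Score each dose for an increase in DNA-positive cells or fluorescence in unrelated channels, both of which suggest damage.
4. Supply an impermeant dye together with the DNA. Take d from the excess of stained cells over vehicle, and k from relative probe brightness.
5. Keep doses at which kd/f is much smaller than the anticipated drop. Otherwise, replace the drug or isolate intact cells before counting.
6. Run the radioactive assay at those doses, applying DNase and then proteinase K, and normalize to cell number.
7. Compare radioactivity with positive-cell frequency, because binding need not track entry. Accept a route only when independent inhibitors repeatedly reduce internal label.

A steep rise should be read as probable injury, with the pathway still untested. This procedure is reasoned from limited qPCR evidence and has not been validated, so confirm by imaging whether added label coincides with dye entry.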